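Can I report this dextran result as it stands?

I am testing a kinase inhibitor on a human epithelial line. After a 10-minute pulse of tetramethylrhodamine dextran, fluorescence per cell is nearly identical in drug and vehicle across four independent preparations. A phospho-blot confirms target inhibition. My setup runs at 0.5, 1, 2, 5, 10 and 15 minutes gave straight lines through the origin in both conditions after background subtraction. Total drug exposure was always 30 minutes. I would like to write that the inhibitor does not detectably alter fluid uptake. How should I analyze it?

Yes, the ordinary comparison at 10 minutes is appropriate here.

A null of this kind can mislead when cells return a substantial share of the dextran to the medium during the pulse. The signal is then entry minus exit, and a drug that slows both can appear to do nothing. Latrunculin A behaves this way in Drosophila S2R+ cells, which can shed around 40% of their load in five minutes. In that situation you need a pulse of about one minute and a separate efflux measurement.

What settles your case is that both time courses are straight from 30 seconds to beyond your assay time. Appreciable exit would bend the curve toward a plateau, following F(t) = (J/k)(1 − exp(−kt)), where J is the entry rate and k is the efflux constant. Yours behave as F = Jt, so the 10-minute signal is proportional to entry. The blot could not have established this, because it shows only that the drug reached its target.

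Proceed in the usual way:

1. Subtract the background from each image, using the same acquisition settings and cell selection rules for both conditions.
2. Average the fluorescence per cell within each dish, and then within each preparation. Your sample size is four preparations, however many cells you imaged.
3. Divide the drug value by the matching vehicle value for each preparation.
4. Take the logarithms of those four ratios and calculate their mean and standard error. The 95% confidence interval is the mean plus or minus 3.18 standard errors. Convert the mean and limits back to ratios.
5. Report the ratio and interval, and include the time courses as support for your pulse length.

You can then say that the inhibitor caused no detectable change in fluid uptake at this dose and exposure, with the interval showing how large an effect remains possible. There is no reason to repeat the work with shorter pulses or add a chase.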